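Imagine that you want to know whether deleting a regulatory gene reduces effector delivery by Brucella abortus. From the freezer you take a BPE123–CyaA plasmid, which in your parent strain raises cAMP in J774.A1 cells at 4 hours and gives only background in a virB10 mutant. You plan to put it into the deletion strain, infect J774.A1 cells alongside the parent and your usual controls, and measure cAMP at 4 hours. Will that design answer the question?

Yes, it will. Think back to when the reporter's position matters. A Brucella effector can signal well with CyaA at one end and poorly with it at the other, so an untested candidate needs both fusions, and a negative from just one settles nothing. Now look at what came out of our freezer. This exact fusion already gives a secretion-dependent signal in the same parent, cells and time point. We are changing the bacterium while holding a working reporter constant. Use the plasmid you have, and compare the deletion strain's cAMP with the parent's.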